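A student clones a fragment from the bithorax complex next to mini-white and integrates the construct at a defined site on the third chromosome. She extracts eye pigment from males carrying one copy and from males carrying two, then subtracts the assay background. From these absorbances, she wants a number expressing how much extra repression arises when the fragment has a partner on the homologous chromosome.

Pigment reflects both the fragment's repression and the reporter's own response to homozygosity, which varies by site and can greatly exceed twofold.

Let the empty reporter give pigment B in heterozygotes and gB in homozygotes. Let the fragment reduce these by factors r and rs, where s is the additional, pairing-sensitive silencing. The test line then gives B/r and gB/(rs), so its heterozygote/homozygote ratio is s/g.

Her two readings therefore cannot separate s from g. Assuming g = 2 underestimates s by a factor of g/2 whenever the true rise is larger.

The empty reporter's ratio, however, is 1/g. Dividing cancels the unknown:

s = (test heterozygote / test homozygote) / (empty heterozygote / empty homozygote).

Cancellation requires the same reporter at the same site, and g is too poorly characterized to borrow from elsewhere. She should measure all four genotypes, matched for age and sex, and propagate all four uncertainties. A value clearly above 1 indicates pairing-sensitive silencing of this eye reporter, although readings near background make it imprecise. She should also report the four readings and both repression indices, r and rs.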